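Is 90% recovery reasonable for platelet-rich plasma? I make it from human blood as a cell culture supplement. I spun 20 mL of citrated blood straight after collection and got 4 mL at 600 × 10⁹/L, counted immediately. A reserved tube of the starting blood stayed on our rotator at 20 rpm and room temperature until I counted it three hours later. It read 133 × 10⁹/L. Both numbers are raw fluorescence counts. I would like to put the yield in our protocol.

Your recovery is probably nearer 60–65%, because the starting count is too low. Platelets clump in citrated blood even under gentle rotation. Expect to lose about 30% in three hours, roughly twice what a stationary tube loses. Allowing the customary 10–20% would leave part of the error in place, and fluorescence cannot recover clumped platelets.

1. Match the loss to each sample's anticoagulant, delay, agitation and counting mode. Your reserved blood calls for about 0.30. The plasma was counted immediately and needs no storage adjustment.

2. Handle dilution consistently. Use raw counts for recovery, provided the 20 mL includes the citrate. To describe the donor, multiply by 1.1, giving 146.

3. Calculate fresh count = measured count / (1 − fractional loss). Your starting material was about 133 / 0.70 = 190. The donor's slightly low 146 likewise becomes about 210, which is normal.

4. Recalculate recovery as (600 × 4) / (190 × 20), or about 63%.

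5. Record the measured counts and call this yield approximate. Individual donors can lose considerably more or less.

6. Confirm it on a new preparation, counting the starting blood immediately. A smear scored only for clumps of five or more platelets can miss the problem.

Swapping to magnesium sulfate helps only if the tube stands upright and still. It keeps well that way, but loses around a third after three hours of rotation. A companion EDTA tube barely changes, although it can read about a tenth above even fresh, dilution-corrected citrate.

The evidence covers a narrow range of equipment, so check your own if delays are unavoidable. Count paired still and rotated tubes in duplicate at baseline, 15 minutes and hourly. Work out 100 × (later − baseline) / baseline, and accept only observed times where the confidence interval for the typical change fits your allowable bias, such as ±4.5%.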